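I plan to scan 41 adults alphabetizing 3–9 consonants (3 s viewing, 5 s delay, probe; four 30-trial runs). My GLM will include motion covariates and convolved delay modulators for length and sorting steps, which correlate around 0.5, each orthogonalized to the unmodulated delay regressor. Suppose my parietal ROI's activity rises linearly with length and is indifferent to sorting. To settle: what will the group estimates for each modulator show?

Let's follow a patch of parietal cortex through one trial. Letters appear, it holds them for five seconds, and it works harder when there are more. Sorting makes no difference to it. Its blood oxygenation follows several seconds later, which our convolution accounts for.

Because longer arrays tend to need more sorting, our patch will often be busy on high-sorting trials. Could the model credit the wrong variable? With both modulators fitted together, each coefficient reflects what that variable explains with the other held fixed. A correlation of 0.5 inflates variance by 1/(1 − 0.25), or 1.33, so standard errors grow by about 15% without bias. We'd worry at around 0.9, but this is a modest cost with 120 trials in each of 41 people.

We might also ask whether orthogonalization hands the shared variance to one modulator. Orthogonalizing each to the unmodulated delay regressor essentially centres them and leaves them competing fairly. Serial orthogonalization with sorting entered first would give sorting a spurious positive estimate, but that isn't the model described.

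Finally, our patch may already respond to length during viewing, and that sluggish signal would spill into the delay. This could alter the size of the length slope, but a linear length response would still load mainly on length.

We should therefore see a positive group estimate for length and a sorting estimate scattered around zero. Individual errors in the two slopes will be negatively correlated, but they won't accumulate into a systematic sorting effect.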